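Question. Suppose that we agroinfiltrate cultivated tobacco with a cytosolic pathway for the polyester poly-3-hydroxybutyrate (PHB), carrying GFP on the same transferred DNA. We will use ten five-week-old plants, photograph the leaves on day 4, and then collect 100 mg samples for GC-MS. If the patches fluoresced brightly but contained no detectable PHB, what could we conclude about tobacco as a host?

Model answer. Failed gene delivery is the obvious worry, but bright GFP from the same DNA would exclude it.

The weakness is that a product is scored once, at a time suited to a much quicker signal. Until enough time passes, a slow process and an absent one give the same reading. Blood-brain barrier layers grown from mouse stem cells, for unknown reasons, need about a week to seal, and look defective if tested after the two days that suit many human models.

Here GFP sets the deadline and polymer has to meet it. We could conclude only that PHB was below detection on day 4. Calling tobacco incapable might discard a usable host.

In its relative Nicotiana benthamiana, cytosolic PHB can be undetectable on days 3–5, just when reporters peak, probably because it accumulates slowly. It is quantifiable on day 13 after a second infiltration. A similar lag in tobacco is only a suspicion, so test it. Mark the patches, re-infiltrate them on day 5 with the same mixture from fresh cultures, and harvest on day 13, recording any damage instead of cutting early to avoid it. Treat pathway-free controls and a benthamiana reference identically. If tobacco is merely slow, its late samples should exceed both the controls and the quantification limit.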